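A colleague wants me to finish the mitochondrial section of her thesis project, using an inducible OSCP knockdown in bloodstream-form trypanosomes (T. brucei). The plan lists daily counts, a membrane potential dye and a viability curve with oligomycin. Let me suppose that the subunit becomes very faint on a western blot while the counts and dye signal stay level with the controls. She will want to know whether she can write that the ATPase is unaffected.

A quick write-up would call the enzyme intact when much of it is gone. These cells can lose over 90% of OSCP without a change in growth or TMRE staining, and the planned oligomycin curve would move only about twofold.

I need carboxyatractyloside, which blocks the carrier that imports the enzyme's ATP. After four days of induction, I will seed induced and uninduced cells at 500 per 200 µl well, across 0.98 to 4000 µM drug, with drug-free wells and parental controls with and without tetracycline. At 72 hours I will add 20 µl of 125 µg/ml resazurin, then read fluorescence a day later. The uninduced IC50 divided by the induced IC50 should be ten or more.

The carrier itself roughly halves in such cells, and the ratio cannot tell me whether that or the scarcity of ATPase makes the shift so large. I will blot for the carrier and run blue native immunoblots. If they show fewer FoF1 monomers and dimers and more free F1, she should write that the cells have lost ATPase complexes.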